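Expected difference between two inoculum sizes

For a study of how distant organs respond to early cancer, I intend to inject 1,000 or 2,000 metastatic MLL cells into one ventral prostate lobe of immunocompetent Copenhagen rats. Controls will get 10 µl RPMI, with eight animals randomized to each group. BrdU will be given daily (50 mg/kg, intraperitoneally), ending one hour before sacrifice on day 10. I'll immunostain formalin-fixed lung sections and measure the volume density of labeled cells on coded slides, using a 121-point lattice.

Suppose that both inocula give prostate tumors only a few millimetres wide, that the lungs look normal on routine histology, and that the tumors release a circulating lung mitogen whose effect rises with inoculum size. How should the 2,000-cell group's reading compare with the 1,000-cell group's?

Your lattice measures the fraction of tissue occupied by cells that made DNA during a BrdU pulse, plus their labeled descendants. Disseminated MLL cells would count too, so could they produce a difference without any mitogen? Adding even 0.1 percentage point would take roughly a cubic millimetre of tumor across the lungs, or several hundred thousand cells. That is unlikely ten days after injecting only 1,000 or 2,000 cells, with small primaries and normal lung histology. Without a host response, both groups should read close to the RPMI controls.

Repeated labeling could also hide a difference if nearly every responsive cell became positive in both groups. However, adult lung turns over slowly and each injection labels for only a few hours at most, so there should be ample room for an increase.

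Under your assumptions, the 2,000-cell group should show a higher volume density of labeled cells than the 1,000-cell group, with both above controls, and you can reasonably read this as a host response. The difference need not be twofold, because both readings include baseline turnover and the mitogen's effect need not be proportional to inoculum size.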